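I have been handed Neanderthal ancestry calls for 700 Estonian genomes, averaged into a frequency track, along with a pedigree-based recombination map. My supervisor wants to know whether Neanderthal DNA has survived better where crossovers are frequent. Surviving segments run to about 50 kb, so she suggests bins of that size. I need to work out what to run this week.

A quick 50 kb correlation could report caller error as selection. For ancestry this old and rare, callers agree weakly over tens to hundreds of kilobases, and well only beyond several megabases. Low recombination makes tracts longer and easier to find, which can turn the correlation negative however many genomes I average.

I'll run several callers and posterior thresholds, separate scales with maximal overlap Haar wavelets, and correlate the maps scale by scale, since no cutoff is universal. Only where they agree will I interpret correlations with recombination.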